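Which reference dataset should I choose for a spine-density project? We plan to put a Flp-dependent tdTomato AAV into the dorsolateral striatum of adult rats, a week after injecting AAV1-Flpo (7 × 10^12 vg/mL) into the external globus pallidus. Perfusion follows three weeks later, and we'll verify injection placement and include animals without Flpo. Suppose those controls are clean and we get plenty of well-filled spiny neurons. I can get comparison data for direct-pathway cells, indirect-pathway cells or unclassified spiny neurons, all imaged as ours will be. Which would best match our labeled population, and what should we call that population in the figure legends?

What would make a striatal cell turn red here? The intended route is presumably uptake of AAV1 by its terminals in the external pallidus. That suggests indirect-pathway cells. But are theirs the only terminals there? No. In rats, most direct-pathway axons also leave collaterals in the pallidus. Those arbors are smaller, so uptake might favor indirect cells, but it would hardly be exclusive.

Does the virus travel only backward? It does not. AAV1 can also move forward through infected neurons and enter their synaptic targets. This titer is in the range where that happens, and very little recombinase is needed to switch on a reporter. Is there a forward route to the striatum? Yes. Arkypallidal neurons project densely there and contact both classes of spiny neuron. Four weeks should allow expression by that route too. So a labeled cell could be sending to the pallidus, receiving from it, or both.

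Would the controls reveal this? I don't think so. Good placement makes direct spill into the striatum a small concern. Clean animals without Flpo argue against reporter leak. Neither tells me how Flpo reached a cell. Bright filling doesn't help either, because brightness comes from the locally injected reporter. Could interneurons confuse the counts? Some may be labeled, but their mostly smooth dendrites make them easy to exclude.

So are these mostly senders or receivers? Every planned control would look equally clean either way, and deduction takes me no further. What has been found experimentally is that AAV1-Flpo at this titer in rat external pallidus (GPe) seems to label mainly receivers, even though the reverse projection is so heavy. That rests on little evidence, and findings vary between labs. You need a control that can actually see direction.

What would provide one? Pallidal terminals concentrate in the striatal matrix, but cells projecting to the pallidus are just as dense in striosomes. A conventional retrograde tracer would show what senders look like in your hands.

I would put 5% FluoroGold into the same pallidal site in a few rats, at least four days before perfusion. Then I would stain both groups for mu-opioid receptor and count cells in striosomes and equal neighboring matrix areas, staying within the reporter's spread. FluoroGold should divide about evenly. If tdTomato falls overwhelmingly in matrix, like the terminals, forward spread is supported. If it follows the tracer, I would withdraw the recipient label.

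Choose the unclassified dataset, and call the cells "putative GPe-recipient spiny neurons, pathway identity undetermined." The word putative matters, because only recording could establish input to an individual cell.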